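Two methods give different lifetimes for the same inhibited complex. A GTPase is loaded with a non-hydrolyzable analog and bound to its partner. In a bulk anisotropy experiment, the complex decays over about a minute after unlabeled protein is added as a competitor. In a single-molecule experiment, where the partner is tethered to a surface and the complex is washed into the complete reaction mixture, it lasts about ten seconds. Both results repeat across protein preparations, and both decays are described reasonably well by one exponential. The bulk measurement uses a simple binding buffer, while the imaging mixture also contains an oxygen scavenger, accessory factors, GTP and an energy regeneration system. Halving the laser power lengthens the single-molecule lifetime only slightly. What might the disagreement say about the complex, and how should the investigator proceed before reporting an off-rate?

The imaging mixture probably gives the complex a faster exit. My first suspect is exchange of the analog for GTP, which is then hydrolyzed. An accessory factor could promote this, but even an apparently closed pocket may exchange unaided. Bleaching is too small a contribution to explain a sixfold gap.

The quickest test is to repeat the anisotropy chase in the complete mixture at the same temperature. If it drops to ten seconds, omit the factors, GTP with its regeneration system, and scavenger in turn. Checking pH catches scavenger acidification. Exchange needs testing for this enzyme, so add GTP alone to the simple buffer, then try at least three analog:GTP ratios at constant total nucleotide. Lifetimes that rise with the ratio support exchange, because rebinding analog renews the stall.

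If the chase stays slow in the complete mixture, increase the competitor to exclude protein rebinding, then image in simple buffer with scavenger. Persistently short events implicate the surface, so move the tether.

Report each rate with its conditions, including nucleotide concentrations, corrected for bleaching, and reserve "intrinsic" for the value with excess analog and no GTP or factors.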